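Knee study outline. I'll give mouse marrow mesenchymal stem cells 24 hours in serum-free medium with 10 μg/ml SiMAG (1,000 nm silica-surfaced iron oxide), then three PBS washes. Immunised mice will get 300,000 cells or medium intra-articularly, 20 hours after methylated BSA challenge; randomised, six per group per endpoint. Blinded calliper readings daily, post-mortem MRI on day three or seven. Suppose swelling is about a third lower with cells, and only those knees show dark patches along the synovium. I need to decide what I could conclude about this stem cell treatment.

The obvious reading is that the injected cells reduce swelling in this antigen-induced arthritis and that their label ends up along the synovium. Allocation is random, the readings are blinded, and controls receive the same challenge and an injection, so neither needle injury nor natural resolution explains a difference between groups. Dark patches confined to treated knees fit the iron label, since control knees are also inflamed and punctured.

What could undo this is the label killing the cells or slowing their division, so that I would be testing something unlike normal stem cells. That would require a damaging iron load. However, 10 μg/ml for 24 hours is a modest exposure, of the kind these cells generally tolerate well. The oxide sits under a silica surface within endosomes and releases iron slowly, and the washes remove most free particles. A day without serum may slow cycling temporarily, but the cells normally recover. Division also matters little over three to seven days, because these cells are thought to act mainly through secreted factors and contact with immune cells. Any mild impairment would be more likely to shrink the benefit than to create one. Label toxicity is therefore not a credible reason to discount the result.

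For the write-up, I will give the difference in swelling with its confidence interval, treating the mouse as the unit and the daily readings as repeated measures. With six per group per endpoint, one third is an approximate effect size. MRI locates iron, so I will describe the patches as retained label without claiming that every patch contains living donor cells.

The obvious reading holds. Provided the difference is clear against the variation between mice, one injection of these labelled stem cells reduces acute knee swelling by about a third compared with medium, with label retained along the synovium at the times imaged.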